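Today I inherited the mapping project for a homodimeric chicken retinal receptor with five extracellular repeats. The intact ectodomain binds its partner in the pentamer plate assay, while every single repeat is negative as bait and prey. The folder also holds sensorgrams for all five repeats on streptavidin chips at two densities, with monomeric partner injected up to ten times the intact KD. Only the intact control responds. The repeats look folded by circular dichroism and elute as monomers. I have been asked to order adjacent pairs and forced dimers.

Writing down "the site spans several repeats" would overstate these data, since a lost dimer could also explain them. Is there any reason to delay the order? I would wait if the negatives came only from plates, because a domain from a homodimer can fail there in both orientations and still bind by surface plasmon resonance. But every repeat has already had that test, with a working control, and folding and oligomeric state have been checked. I will order the four adjacent pairs and the forced dimers as requested.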